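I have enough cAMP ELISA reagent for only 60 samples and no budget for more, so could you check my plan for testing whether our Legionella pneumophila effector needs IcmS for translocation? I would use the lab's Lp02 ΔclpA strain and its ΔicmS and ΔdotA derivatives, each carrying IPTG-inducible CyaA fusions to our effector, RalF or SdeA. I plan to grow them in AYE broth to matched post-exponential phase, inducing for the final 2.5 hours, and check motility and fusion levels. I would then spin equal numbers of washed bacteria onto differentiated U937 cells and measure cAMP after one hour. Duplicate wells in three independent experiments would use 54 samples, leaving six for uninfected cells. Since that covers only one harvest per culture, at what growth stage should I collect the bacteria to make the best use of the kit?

Legionella becomes most competent to infect as it leaves exponential growth and turns motile, so that is when you can expect the widest gap between real translocation and the ΔdotA background. With one harvest, you need that gap to see a partial dependence on IcmS.

The strongest argument for collecting earlier concerns the coupling protein DotL. IcmS and IcmW bind it, and without them it becomes vulnerable to degradation as cultures enter stationary phase. A late ΔicmS culture could then contain many bacteria with a damaged transporter, and your effector would appear to need IcmS when it only needed DotL. But that degradation depends on ClpAP, and all your strains lack ClpA. I therefore expect DotL to hold up, which removes the reason to sacrifice signal with an early harvest.

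We should also think about which bacteria produce the cAMP. Cells in a flask don't all become motile together, and the swimmers would ordinarily reach the U937 cells first. Matching growth stage and checking motility should keep their share similar across strains, while the spin brings the others into contact too. Poor induction or an unstable fusion in the mutant would show in your check of fusion levels. Fusion left inside bacteria should contribute almost nothing, because CyaA needs host calmodulin, and ΔdotA measures whatever background remains.

Your two reference effectors then make the result readable. RalF needs little help from IcmS, so it should stay near the parental level in the mutant, whereas SdeA should fall sharply. If your effector falls while RalF holds, that supports a specific requirement for IcmS. If it holds while SdeA falls, it is largely independent under these conditions. Three experiments should reveal a large effect, though a subtle one may remain uncertain, and your six remaining samples give each experiment its own uninfected duplicate.

I'm fairly confident this is the best use of the kit. Collect at matched post-exponential phase, when the cultures have become motile and had their 2.5 hours of induction, and go ahead as planned.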